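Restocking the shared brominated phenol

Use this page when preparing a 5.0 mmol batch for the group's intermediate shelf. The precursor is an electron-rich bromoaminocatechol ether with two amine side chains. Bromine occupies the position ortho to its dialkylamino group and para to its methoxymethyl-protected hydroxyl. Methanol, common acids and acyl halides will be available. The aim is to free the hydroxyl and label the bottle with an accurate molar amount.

Deprotect with HBr made from acetyl bromide. Methanolic HCl converts some of this compound into debrominated and chlorinated phenols, and the chloride mimics the product's aromatic NMR splitting.

1. Cool the precursor in about 50 mL of methanol to −60 °C, because the next step gives off heat.
2. Slowly add 20 mmol of acetyl bromide (about 1.5 mL) to supply 4 equivalents of HBr.
3. Stir for 30 minutes cold, then 12 hours at room temperature, to complete the cleavage.
4. Evaporate under vacuum to recover the salt, which is about 95% pure or better.
5. Obtain an elemental analysis before labeling, since this product forms a trihydrobromide and the molar amount depends on that composition.

A newcomer might ask, "Do we actually know why HCl does that?" The cause is not proven. The likely explanation is that acid reverses the ring bromination, and the freed halogen combines with chloride to chlorinate the ring. The HBr procedure works on this precursor either way, so use it for every batch.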